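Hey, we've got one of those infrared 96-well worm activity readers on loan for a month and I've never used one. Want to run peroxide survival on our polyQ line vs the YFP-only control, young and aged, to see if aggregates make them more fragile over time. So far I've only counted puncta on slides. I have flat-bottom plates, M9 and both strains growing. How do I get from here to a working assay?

Start aging worms today, since that will limit your month. Synchronize both strains every few days at 20°C so you can test day 1, 3, 7 and 12 adults together, transferring daily during laying. Peroxide resistance can rise well into adulthood before falling, so with only two ages you could mistake a smaller rise for a faster decline. The pattern varies with dose and between labs, so check where your YFP control peaks.

Use week one to find the dose. Wash adults three times in M9 with 0.01% Triton X-100, because bacteria destroy peroxide and worms stick to plastic. Load about 30 per well in 90 µL, let them settle for 30 minutes, and record an hour of baseline. Add 10 µL of freshly diluted peroxide to give 0, 1, 2, 5, 10 or 20 mM, and record overnight. Choose a dose that stops young controls over four to six hours. If aged worms give little signal, add more per well, or use round-bottom plates if supported.

Then run three independent cohorts, with six treated and three buffer wells per strain and age, mixing their positions. Normalize each well to its baseline, calculate time to half activity, and test for a strain by age interaction, with age as a category and cohorts as replicates.

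The main catch is that the reader measures movement, and polyQ, especially in muscle, impairs that by itself. Check a duplicate plate by moving worms onto food and prodding them after recovery. If aged polyQ worms barely register even before treatment, use that manual scoring for all groups.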